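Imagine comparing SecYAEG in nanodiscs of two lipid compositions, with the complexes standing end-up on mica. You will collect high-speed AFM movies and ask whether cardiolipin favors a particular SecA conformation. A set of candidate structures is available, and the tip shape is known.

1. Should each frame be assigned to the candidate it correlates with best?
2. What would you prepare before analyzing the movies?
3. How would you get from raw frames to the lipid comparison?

1. Scan lines are recorded one after another, so a single image of a moving complex blends several poses. The best static match is therefore unsafe. In simulated images of this complex, exact-state accuracy falls by more than half despite a known tip, at a jitter level that may exceed real motion.

2. Prepare a network that both classifies and denoises. Cluster molecular dynamics snapshots into states and render them with varied tips and orientations. Pair each image with a noisy version whose lines have Gaussian displacements, starting at standard deviations of 0.9 nm, 2.5° tilt and 5° rotation. Choose caps that encompass the distortion in both samples, because accuracy declines sharply far beyond them. Training on these pairs largely prevents misassignment for images from the same simulator and structures.

3. Subtract the stage height, center and crop each particle, and run the network. Obtain an orientation by fitting the selected cluster center to the denoised image at 5° intervals. Then compare how often the network assigns each state with and without cardiolipin.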